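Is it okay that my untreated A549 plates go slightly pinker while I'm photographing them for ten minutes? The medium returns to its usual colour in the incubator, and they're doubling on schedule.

Yes, that's normal. Your medium is buffered by bicarbonate, which depends on the incubator's CO2 to hold its pH. In room air, CO2 escapes, the pH rises a little and the phenol red turns pinker. Back in the incubator, the process reverses. A549s tolerate ten minutes of this well, and with the colour recovering and doubling on schedule, there's nothing you need to change.

Keep the lids on and take out one plate at a time. If you're comparing these with treated plates, give both about the same time outside. For sessions of half an hour or more, 10 to 25 mM HEPES and a warmed stage would help keep conditions steady.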